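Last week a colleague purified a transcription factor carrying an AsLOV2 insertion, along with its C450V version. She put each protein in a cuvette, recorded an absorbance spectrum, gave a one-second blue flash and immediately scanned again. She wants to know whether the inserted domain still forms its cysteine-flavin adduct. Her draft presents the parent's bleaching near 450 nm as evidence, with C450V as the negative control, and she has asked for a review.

Her control is appropriate. C450V becomes unreliable when it is taken to mean "no signaling" in cells that accumulate a product through hours of illumination. There it can still switch tenfold or more, possibly through flavin photoreduction, and Q513L is the better first choice. Reports on that behavior vary among laboratories, so anyone doing such an assay should compare their own mutant in light and darkness.

Here, however, the measurement is the adduct itself, read from the spectrum straight after a flash. A protein without Cys450 cannot make that bond, and no reporter is accumulating. Q513L would be the wrong negative control because it retains the cysteine.

She should proceed as drafted. For each protein, she should subtract the dark spectrum from the post-flash spectrum, look for lost absorbance near 450 nm with an adduct band near 390 nm, and follow recovery in darkness. She should also confirm from its starting spectrum that C450V contains flavin. If only the parent shows the reversible adduct signature, her conclusion stands.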